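An organoid grower would assume that a tolerated dose is tolerated at any time. But low-dose interferon gamma reduces the establishment of freshly broken gut fragments, while sparing those given 90 minutes to recover. Nobody knows the mechanism.

Likewise, newly cut pancreatic slices seem closest to the donor, yet release less insulin in response to glucose than slices rested for a day, probably because cutting stresses them. Both assays confuse recent injury with the tissue's own character.

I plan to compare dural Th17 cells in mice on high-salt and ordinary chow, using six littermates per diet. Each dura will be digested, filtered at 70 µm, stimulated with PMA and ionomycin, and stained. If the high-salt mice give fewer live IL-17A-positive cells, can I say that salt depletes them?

My challenge also lands on freshly injured cells, which may cope badly. Digestion is my breaking or cutting, and stimulation is my interferon or glucose. Counts could run low in both groups, and unequally if salt makes cells fragile. I might report death in the tube as depletion in the mouse.

Those fields rest their tissue, but the reported remedy for dura is to stimulate first and digest second. Each whole dura will get four hours at 37°C in 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, followed by 30 minutes of digestion. Since the viability benefit is unquantified and unexplained, I'll pilot both orders on both diets, recording absolute live CD4+ counts.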